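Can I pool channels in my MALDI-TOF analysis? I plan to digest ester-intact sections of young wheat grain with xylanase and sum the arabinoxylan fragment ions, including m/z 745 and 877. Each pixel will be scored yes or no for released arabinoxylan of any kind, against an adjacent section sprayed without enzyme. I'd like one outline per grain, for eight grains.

You're assigning ions by mass, and different compounds that weigh nearly the same get reported under one name. That changes a conclusion when those compounds would imply different answers.

They would in a ferulate map. Young wheat is so heavily acetylated that M+2 isotopes from 743 and 875 can supply most of the apparent feruloylated signal at 745 and 877. Seeing ferulate requires adding acetylxylan esterase to the xylanase.

Expect that overlap in your sections too. But you're scoring arabinoxylan of any kind, and both contributors are arabinoxylan fragments, so either makes a correct "yes". Keep your digest, sum the channels, set the threshold from the enzyme-free sections, and label the outlines as xylanase-released arabinoxylan.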